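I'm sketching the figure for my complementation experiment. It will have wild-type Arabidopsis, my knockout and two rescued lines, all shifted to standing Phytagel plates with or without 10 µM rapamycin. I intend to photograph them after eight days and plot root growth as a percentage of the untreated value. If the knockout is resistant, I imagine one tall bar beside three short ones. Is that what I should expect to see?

The usual bar chart of final growth adds together days when the drug is acting and days when it no longer is. At this dose on Phytagel, wild-type roots escape inhibition after a day or two. My wild-type bar will therefore sit close to 100%, and fully rescued lines should sit beside it. I could get four tall bars even if the knockout really is resistant.

So I need to see when the growth happens. I'll keep DMSO at 0.1% throughout and give each of the four genotypes its own solvent plates. On transfer day I'll tick the back of the plate at every root tip, then add a tick each morning. After scanning, I'll measure from tick to tick. Each day's average on rapamycin gets divided by that genotype's average on solvent for the same day. I won't use length since transfer, because the initial lag would linger in every later value and smear out the rebound.

What I now expect from wild type is a curve that sags early and comes back towards 1. A resistant knockout might sag less, and rescue should restore the wild-type shape, but I have to look at all four. A total would be a fair summary only for curves that hold level or sink and stay there.

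Next I'll repeat the experiment with fresh plates and ask whether the sag is large and dependable enough to separate genotypes. If it passes, I'll try scoring all four over an identical period, probably days one and two. The legend will call this an early response, since it needn't reflect lasting sensitivity. For prolonged TOR inhibition I'll run several doses of AZD-8055, which acts differently, bracketing the roughly 0.6 µM that halves wild-type growth.

I'm redrawing the figure with the daily curves as its main panel.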